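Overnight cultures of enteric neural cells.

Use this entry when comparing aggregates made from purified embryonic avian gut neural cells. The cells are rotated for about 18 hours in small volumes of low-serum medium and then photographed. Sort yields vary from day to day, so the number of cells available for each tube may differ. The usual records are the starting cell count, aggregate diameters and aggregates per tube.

1. Seed every condition at 0.3 million cells/ml, counted after recovery. Although growth limits itself, densities above roughly 0.5 million tend to give smaller aggregates, which could mimic a treatment effect.

2. If varying density, expect counts to outpace input, because smaller aggregates each use fewer cells. With volume, packing and incorporation equal, divide the fold change in density by the fold change in mean cubed diameter.

3. Set magnification on the densest culture so that small aggregates are captured.

4. Pilot your extreme densities, because the threshold rests on limited evidence.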